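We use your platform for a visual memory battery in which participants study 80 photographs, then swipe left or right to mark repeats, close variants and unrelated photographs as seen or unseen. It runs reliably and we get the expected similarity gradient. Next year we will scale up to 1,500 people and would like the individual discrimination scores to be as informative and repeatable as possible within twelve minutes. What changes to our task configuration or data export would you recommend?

I would spend more of the twelve minutes on close variants of intermediate difficulty, since those everyone passes or fails reveal little about individuals. Keep 80 study photographs at about 2.5 seconds each, with a simple indoor/outdoor judgement, then test roughly 45 variants, 35 repeats and 20 unrelated photographs. Test each studied picture only once. This leaves time for practice with feedback, showing how to answer a changed picture.

Consider adding a third swipe for "similar", since "unseen" can mean either noticing a change or failing to retrieve the original. Standardise its instructions and score P(similar | variant) minus P(similar | unrelated). It may not improve reliability, so pilot both formats. Two choices remain reasonable if you need a simpler task, for example for older adults.

Use your existing data to select variants that about 30 to 70% of people reject and that correlate well with the remaining items. Give everyone the same items and order, since randomising adds noise to rankings. If you will retest people, build a matched second set.

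Export one row per trial, including image and pair IDs, trial type, similarity, study and test positions, response, timeouts, device and screen size, plus swipe onset and completion times if available. If you keep two choices, score d′ for repeats against variants to limit response bias. Either way, use repeats against unrelated photographs as a separate recognition score. With 1,500 people, an item response model can also give each score a standard error.

Before launch, test about 100 people on both sets a week or two apart. If reliability is below about 0.7, try adding sure/unsure ratings or averaging two sessions.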